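Can two brains adapt equally and yet look different in a scanner? They can, because each functional MRI response ends in an undershoot that lowers the following ones. A group with smaller undershoots sustains more signal, which resembles weaker adaptation.

Conversely, unlike bacteria can look alike. Immune cells may engulf more of a mutant than of its parent, and the larger load probably hides weaker cytokine induction by each bacterium. Both readouts blend the intended quantity with another.

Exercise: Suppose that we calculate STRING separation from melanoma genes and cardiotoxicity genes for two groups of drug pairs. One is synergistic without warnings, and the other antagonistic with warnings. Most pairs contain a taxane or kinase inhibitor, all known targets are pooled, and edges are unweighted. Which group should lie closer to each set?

Solution: Pooling lets target number and centrality vary, and these can enter a distance much as undershoot enters a plateau or load enters cytokine release. One group might therefore be nearer everything. Which one must be learned empirically, and this explanation remains untested. Expect the synergistic group to be closer to both sets, making it look the more cardiotoxic.

That proximity is no measure of risk. To separate benefit from harm better, run a random walk from the targets with restart 0.5, then score enrichment among non-seed genes above the probability curve's elbow. Add general toxicity and liver injury sets, where flagged pairs should score higher, while synergistic pairs should lead on melanoma genes. Withhold judgment on cardiotoxicity, which, like neurotoxicity, may stay inverted.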